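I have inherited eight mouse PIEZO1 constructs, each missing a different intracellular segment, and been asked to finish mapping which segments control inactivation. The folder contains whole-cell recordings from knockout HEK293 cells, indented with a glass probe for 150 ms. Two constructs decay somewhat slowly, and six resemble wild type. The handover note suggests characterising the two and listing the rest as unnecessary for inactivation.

My first instinct was to follow the note, but the six negatives need another assay most. A parked probe fixes position while the cell relaxes, and force can fall by more than half within tens of milliseconds. Channels probably deactivate as it falls, so a severe inactivation defect could leave an ordinary time constant. Poking more cells would preserve that bias.

1. I will put all eight constructs and matched wild type through cell-attached pressure clamp, using a high-potassium bath to zero the resting potential and holding at −60 mV.
2. I will apply 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Each gets a one-second prepulse at +5 mmHg, and I will allow ten seconds for recovery.
3. To catch sensitivity shifts, I will fit normalised peaks with I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor.
4. I will average peak divided by end-of-step current over three near-saturating pressures, probably −50 to −60 mmHg, and compare statistically with wild type. Roughly 5 is normal, while 2 suggests impairment.
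5. Patches adapt too, so I need availability. I will test at −60 mmHg, allow recovery, and retest immediately after 500 ms at −20 mmHg. Conditioned divided by unconditioned peak should be around a half for wild type and nearer one if inactivation is weak.
6. I will give six 250 ms pulses at −60 mmHg, varying gaps from 50 to 1000 ms between trains. Steady peaks would mean little inactivation or very quick recovery.

I will call a construct normal only if both decay and availability match. The deactivation explanation is inferred and other labs' experience is mixed, so I will check my two datasets against each other. Poke and stretch may gate differently, so each conclusion will name its stimulus.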